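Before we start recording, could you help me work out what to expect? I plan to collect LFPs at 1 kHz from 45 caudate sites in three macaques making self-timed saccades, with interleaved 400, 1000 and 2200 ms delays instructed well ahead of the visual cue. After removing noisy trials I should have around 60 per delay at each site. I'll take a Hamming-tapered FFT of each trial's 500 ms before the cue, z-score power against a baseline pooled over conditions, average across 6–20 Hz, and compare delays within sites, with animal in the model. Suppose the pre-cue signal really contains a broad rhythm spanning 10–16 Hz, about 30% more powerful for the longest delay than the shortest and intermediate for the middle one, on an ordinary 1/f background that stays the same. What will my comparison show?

Each frequency bin measures the rhythm plus the 1/f background. The unchanged background dilutes the effect but cannot create one, and pooled z-scoring preserves the ordering of conditions. Because every window has the same length and precedes the cue, the different delays introduce no unequal sampling or cue response. Without the rhythm change, the three means should coincide.

A single Hamming taper could blur the spectrum or make it too noisy. A 500 ms segment gives bins 2 Hz apart and spreads power by a few hertz, keeping nearly all of a 10–16 Hz rhythm within 6–20 Hz. Leakage from the background is equal across delays.

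Noise matters more. Single-bin power has a standard deviation near its mean, so a 30% change gives roughly 0.25 z where the rhythm dominates, and roughly 0.05–0.15 z after band averaging and background dilution. With 60 trials, the standard error of a difference is roughly 0.09 per site and 0.015 across 45 independent sites, somewhat more if sites are correlated.

The comparison should therefore show a modest, graded increase, lowest for 400 ms, intermediate for 1000 ms and highest for 2200 ms. It will probably be clear across sites, although many individual sites will not reach significance.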